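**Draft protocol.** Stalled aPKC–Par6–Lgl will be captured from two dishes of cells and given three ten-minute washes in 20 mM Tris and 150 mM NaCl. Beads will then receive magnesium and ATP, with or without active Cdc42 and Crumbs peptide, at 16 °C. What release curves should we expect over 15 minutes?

**Comments.** The draft assumes that a cleanup removes only contaminants, but such steps can take susceptible parts of the sample too. Enzymes used to destroy by-products in ancient DNA libraries, for example, can also erase the chemical damage that shows the DNA is old.

These washes probably empty ADP from most kinase molecules, sparing them the exchange that regulators appear to promote. Expect a steep drop and then a plateau with ATP alone, leaving deceptively little for the regulators to do. Restore the ADP-bound state before comparing curves:

1. Preincubate half the beads with 10 µM ADP and 10 mM MgCl₂.
2. Prolong loading until the early drop stops shrinking, and allow no nucleotide-free wash afterwards.
3. Test both halves with buffer, 100 µM ATP, regulators, and ATP plus regulators.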